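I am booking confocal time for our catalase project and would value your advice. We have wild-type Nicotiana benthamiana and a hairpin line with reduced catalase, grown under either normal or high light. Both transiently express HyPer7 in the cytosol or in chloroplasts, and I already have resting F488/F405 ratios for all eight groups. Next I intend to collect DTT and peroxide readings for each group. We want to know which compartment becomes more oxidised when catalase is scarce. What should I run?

Your priority is a mock infiltration beside 10 mM DTT in all eight groups, read at three minutes. Redox-altered leaves can answer DTT by oxidising HyPer7, which would inflate their floor and hide the oxidation you are seeking. This rests on limited evidence from salicylic-acid-depleted and peroxidase-overexpressing tissue, so your line may behave differently. Discard any DTT reference that is not below mock.

Also co-express ascorbate peroxidase (APX) in each sensor's compartment, with matched controls lacking it. Give those leaves no DTT. For each group, Rmin is the lowest reproducible ratio from either treatment alone.

For Rmax, use leaves without added APX and read three minutes after 10 mM peroxide, checking the plateau with a 0.1–10 mM series. Then compute 100 × (R − Rmin)/(Rmax − Rmin) as an operational index.

Should neither floor work in the hairpin line, use each compartment's wild-type endpoints for both genotypes, explicitly labelled wild-type-referenced. That needs similar maxima and matched leaves and settings. Otherwise, divide by wild-type mock ratios. Believe a genotype effect only if the raw ratios show it too.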